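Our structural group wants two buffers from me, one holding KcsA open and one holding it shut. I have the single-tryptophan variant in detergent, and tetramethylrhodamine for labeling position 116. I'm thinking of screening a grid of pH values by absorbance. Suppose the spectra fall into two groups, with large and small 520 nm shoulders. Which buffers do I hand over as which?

The natural first move is to call the big dimer shoulder "shut," assuming crowded dyes stack most. That would swap my buffers, because this variant, heavily labeled, stacks more when acid spreads the gate. I'll use A520/A554 just to sort conditions. Then I'll compare anisotropy in the finalists at 0.5 versus 0.05 dyes per subunit, making sure lifetimes match across buffers, since shorter ones boost anisotropy. Nearby dyes depolarize emission by trading energy, so the buffer where heavy labeling costs the least anisotropy goes over marked "open."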